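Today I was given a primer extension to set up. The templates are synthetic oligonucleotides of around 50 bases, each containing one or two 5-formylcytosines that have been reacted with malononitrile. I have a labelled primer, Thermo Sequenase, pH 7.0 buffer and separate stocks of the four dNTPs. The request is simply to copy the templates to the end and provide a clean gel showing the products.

Most people would reach for extra dATP, since this adduct shows up as T in conversion sequencing. But that readout doesn't tell me how easily a chain continues after insertion. At this pH, Thermo Sequenase accepts G there as well as A, and it is the A that leaves it paused. More dATP would give me more truncated bands.

I want G to win. Using KlenTaq as an approximate guide, the share of A insertion is 1.7r/(1.7r + 1), where r is dATP divided by dGTP. Moving r from 1 to 0.25 roughly halves that share, though it doesn't predict my exact stall fraction.

My mix will therefore contain 150 µM dGTP, just 37.5 µM dATP, and 75 µM of each remaining nucleotide. Insertion at the adduct is slow, so each 10 µL reaction, with 3 pmol primer, 4 pmol template and 2 U enzyme, gets two hours at 60 °C.

The recipe rests on few templates. I'll compare short and complete products on mine, and lower r if needed while watching for stops from insufficient dATP.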